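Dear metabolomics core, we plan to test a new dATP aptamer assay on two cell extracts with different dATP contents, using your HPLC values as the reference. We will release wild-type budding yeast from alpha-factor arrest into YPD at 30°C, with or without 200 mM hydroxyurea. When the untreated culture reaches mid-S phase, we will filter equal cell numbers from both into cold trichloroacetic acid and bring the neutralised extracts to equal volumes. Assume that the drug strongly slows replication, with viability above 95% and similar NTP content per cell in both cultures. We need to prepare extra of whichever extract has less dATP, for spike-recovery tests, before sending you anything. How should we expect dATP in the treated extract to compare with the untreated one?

The cells leave alpha-factor arrest with small dNTP pools. As the untreated culture enters S phase, ribonucleotide reductase activity rises and the pools expand, even while replication draws on them. Hydroxyurea inhibits that enzyme, so at 200 mM the route from ADP to dADP, and then to dATP, should be strongly restricted.

The main exit for dATP is into DNA, and that is slowed too, so could it accumulate? I doubt it, because the forks are slow precisely for lack of substrate. They keep consuming what little is made. Accumulation would require another nucleotide to be limiting while dATP supply continued, and I see no good source for that supply. Budding yeast lacks the deoxyribonucleoside kinases needed to salvage it from YPD.

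The replication checkpoint will remove Sml1 and induce reductase subunits, which should help preserve a basal pool. But the additional enzyme also faces the drug, and the harvest comes early, when the control is only halfway through replication. I would expect partial compensation, without an overshoot.

Next the cells go onto filters and into cold acid, which stops metabolism quickly. High viability argues against much leakage beforehand. Acid damage and losses during neutralisation should affect both extracts similarly, while equal cell numbers and final volumes preserve the comparison per cell. ATP carried into the extracts could interfere with an aptamer or crowd an HPLC peak, but similar NTP contents give me no reason to expect that to reverse the order.

I would expect less dATP in the hydroxyurea-treated extract, plausibly by severalfold but with some still present, and I would prepare the extra material from that culture. My one precaution would be to keep filtration and quenching equally brief for both, using parallel filters for the extra volume, since this small pool turns over quickly. I am confident about the direction, though the size of the difference remains an estimate until the HPLC values arrive.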